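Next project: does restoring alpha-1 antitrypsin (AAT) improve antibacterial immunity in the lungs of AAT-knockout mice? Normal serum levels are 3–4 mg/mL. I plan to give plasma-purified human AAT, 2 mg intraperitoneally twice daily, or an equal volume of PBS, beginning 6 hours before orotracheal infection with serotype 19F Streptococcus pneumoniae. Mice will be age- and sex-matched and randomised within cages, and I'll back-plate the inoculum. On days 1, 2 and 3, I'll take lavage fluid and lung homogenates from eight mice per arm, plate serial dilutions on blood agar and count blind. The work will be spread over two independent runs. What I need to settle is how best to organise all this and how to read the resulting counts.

Let's start with what a colony represents: a viable pneumococcus left after growth and clearance. Could the AAT preparation change that number without help from the host? To mislead us, it would have to suppress growth appreciably at airway concentrations. AAT is a normal plasma protein, and pneumococci grow well in plasma-rich exudate, so that is unlikely. Carryover onto plates is diluted away. A growth curve with our batch against PBS is a cheap check, particularly if it contains preservative.

Are we restoring enough? Each dose is roughly 80 mg/kg, and repeated injections should bring serum into the mg/mL range, though perhaps below normal. Measuring human AAT in terminal serum and lavage will help us interpret a weak effect.

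We can go ahead as planned. Sampling is terminal, so eight per arm on three days means 48 mice, with four per arm per day in each run. We assign harvest days beforehand, alternate arms during infection, and plate promptly, incubating in 5% CO2. We keep lavage volumes constant and report lavage, homogenate and their sum per mouse, since lavage removes bacteria from the lung. Then we analyse log counts by treatment, day and run, recording detection limits and early deaths, because losing the sickest mice flatters their group.

Lower counts with AAT in both runs would support improved antibacterial defence, especially if the gap widens after day 1, although they wouldn't identify the mechanism. Similar counts with good AAT exposure would argue against a large benefit over these three days.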